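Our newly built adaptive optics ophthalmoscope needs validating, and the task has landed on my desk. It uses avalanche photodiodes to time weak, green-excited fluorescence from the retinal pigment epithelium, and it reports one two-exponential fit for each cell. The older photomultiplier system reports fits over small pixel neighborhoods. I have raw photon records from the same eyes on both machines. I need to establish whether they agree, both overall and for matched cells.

Even identical detectors could disagree here, because pooling by cell tends to yield longer lifetimes, possibly through better sampling of late photons. Reports are mixed, so I will fit each recording both ways and measure that offset first. Since counts and fitting algorithms can influence it, I will then compare instruments with matched masks, counts, and estimators.

Pooled fit components are still too unstable for matching cells. I will use phasors, averaging cos(ωt) and sin(ωt) over each cell's arrival times, with ω = 2π × repetition rate, and correcting for each instrument's response.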